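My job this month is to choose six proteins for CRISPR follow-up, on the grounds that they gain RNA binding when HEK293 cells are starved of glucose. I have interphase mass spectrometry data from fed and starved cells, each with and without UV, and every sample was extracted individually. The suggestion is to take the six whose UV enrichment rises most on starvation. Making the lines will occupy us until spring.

Those months of editing depend on enrichment meaning binding, and these data cannot establish that. Free protein is recovered more efficiently in the presence of crosslinked complexes, so each no-UV tube sets its baseline too low. If starvation changes the overall load of complexes, the error could also differ between conditions. I might select six passengers.

Before ordering guides, I will make SILAC mixtures for each nutritional state, combining irradiated and unirradiated cells one to one ahead of extraction. Background will then be shared within each mixture. After precipitating complexes with lithium chloride in isopropanol from a chloroform emulsion, I will calculate S/N = (UV − no UV)/(2 × no UV). I will compare states only for well-represented proteins with S/N above 3, checking inputs for simple changes in expression.

Each finalist must then show a stronger band at its usual mass after RNase than in an equal untreated aliquot. Those that do can go forward to editing. The others may still bind, but they will wait for independent evidence from cells.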